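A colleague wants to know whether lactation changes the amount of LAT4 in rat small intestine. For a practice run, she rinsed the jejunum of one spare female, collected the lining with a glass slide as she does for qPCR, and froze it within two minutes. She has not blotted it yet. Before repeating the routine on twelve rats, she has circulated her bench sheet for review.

The collection step should change. Even promptly frozen scrapings can contain LAT4 too degraded to blot, probably because torn cells meet digestive proteases. She should keep everything at 0–4°C with protease and phosphatase inhibitors, wash opened pieces three times in calcium- and magnesium-free PBS, and rotate them for 30 minutes in PBS with 2 mM EDTA. She can then shake intact villi into fresh PBS, pellet them and lyse them. This advice rests on limited mouse experience, so she should first check a rat preparation for full-length LAT4 and fragments. Her scraping remains useful for RNA.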